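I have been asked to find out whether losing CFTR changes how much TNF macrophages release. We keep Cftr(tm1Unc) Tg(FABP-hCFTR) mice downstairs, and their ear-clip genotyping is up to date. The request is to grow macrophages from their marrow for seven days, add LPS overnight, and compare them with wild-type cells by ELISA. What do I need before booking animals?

I need different donors. This strain's human CFTR transgene is meant for the intestine, but its macrophages express it too, so normal TNF would not tell me that CFTR is dispensable. Functional rescue is unproven, but ear clips cannot exclude it. I will request Cftr-null mice without the transgene, plus wild-type littermates. Before adding LPS, I will test the differentiated cells by RT-PCR for both the disrupted mouse region and human CFTR, then check protein with an antibody recognizing both species. Only then can I call them deficient.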